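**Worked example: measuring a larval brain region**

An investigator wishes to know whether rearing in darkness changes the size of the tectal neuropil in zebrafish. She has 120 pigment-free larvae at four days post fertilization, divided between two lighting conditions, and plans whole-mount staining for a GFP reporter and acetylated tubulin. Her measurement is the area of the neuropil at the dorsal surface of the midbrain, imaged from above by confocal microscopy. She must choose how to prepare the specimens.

Preparation becomes laborious when the eyes, jaw and gills conceal ventral or lateral structures in many larvae. In that case, fixation in 2% trichloroacetic acid followed by brief collagenase digestion frees brains in bulk and saves hours of dissection, at some cost to certain antigens and to bright-field detail.

Here the target lies on top of the brain, and none of those tissues stands between it and the objective. The brains can stay in place, so ordinary whole-larva staining is appropriate even for 120 animals.

Anesthetize the larvae and fix them in 4% paraformaldehyde in PBS overnight at 4°C. Wash, permeabilize as usual for this age, and block. Incubate with the two primary antibodies and then with fluorescent secondaries, washing thoroughly after each. Process both lighting groups in parallel so that any shrinkage affects them equally.

Mount each larva dorsal side toward the objective in low-melting-point agarose. Keep the head level, because tilt changes the apparent area. Collect stacks with constant settings, and outline the neuropil without knowing the rearing condition.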